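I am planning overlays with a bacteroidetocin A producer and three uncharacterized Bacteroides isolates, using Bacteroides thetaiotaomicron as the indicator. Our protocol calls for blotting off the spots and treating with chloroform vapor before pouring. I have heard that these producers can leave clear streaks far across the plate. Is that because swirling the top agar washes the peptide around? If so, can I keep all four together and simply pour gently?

The streaks are real and common with this protocol, but their cause is unsettled. The peptide may enter agar poorly and get carried over the surface by the molten overlay, as you suggest. It could instead be spread by the filter paper before you pour. Skipping the swirl is the first thing to try if streaks make reading difficult, but it does not make a shared plate safe. Neither does generous spacing, because nobody has established how far the patches reach.

Put your known producer on its own plate. The three unknowns can share, provided you mark their footprints before blotting and examine the whole lawn. Don't give irregular clearing to any of them yet, even if it sits on a mark.

Instead, rerun each one alone on duplicate plates, with a producer-free plate that receives identical blotting, chloroform, and overlay. Gaps on that plate call for fixing your technique. No clearing anywhere leaves the patch unconfirmed, and compact zones alone can be scored normally. If stray clearing follows just one isolate, credit it and give it separate plates too.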